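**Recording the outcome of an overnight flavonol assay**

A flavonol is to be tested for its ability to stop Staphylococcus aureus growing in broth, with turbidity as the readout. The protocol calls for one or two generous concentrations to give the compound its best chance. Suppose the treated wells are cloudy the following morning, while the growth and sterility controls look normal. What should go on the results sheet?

Retest at doubling concentrations from about 8 to 512 µg/mL before entering a verdict. Cloudiness at a generous dose leaves lower doses an open question: kaempferol, quercetin and galangin suppress S. aureus less in broth at two to four times their minimum inhibitory concentration. Findings vary among laboratories, so check this with the strain you use. Pair each concentration with a compound blank lacking cells, subtract it, and examine all wells. Enter the lowest concentration preventing growth and any higher ones allowing it. If everything grows, enter "MIC > 512 µg/mL" and the range tested.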